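If something disappears, do we know where it went? Pharmacologists infer metabolism from the loss of a drug incubated with enzyme preparations. Hydrophobic drugs also go missing by other routes, and nobody knows why this differs between preparations. One shared control can thus create a false difference in metabolism.

Microbiologists infer polysaccharide production from the loss of a red dye that sticks to bacteria. The antibiotic gentamicin can bring the dye out of solution by itself, distorting comparisons between strains. Both methods give a mixed total a single label.

Exercise.

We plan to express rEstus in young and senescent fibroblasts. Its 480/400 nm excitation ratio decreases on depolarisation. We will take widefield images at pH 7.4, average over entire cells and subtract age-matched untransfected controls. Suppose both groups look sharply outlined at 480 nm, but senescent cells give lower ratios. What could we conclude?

Solution. The average is labelled "surface sensor", but any other sensor joins it, just as precipitated dye joins bound dye. Like the unexplained drug loss, that addition may differ between groups. In HEK293T cells, voltage-insensitive compartments, probably acidic, can appear at 400 nm and hardly at all at 480 nm. More of these in senescent fibroblasts would imitate depolarisation, so we cannot yet conclude anything about voltage.

Matched controls help the pharmacologist, but ours contain no sensor and cannot remove its light. Look for internal spots at 400 nm. Then locate a narrow membrane band at 480 nm, exclude parts touching spots, and recalculate both channels on those pixels alone. Claim depolarisation only if the difference persists there.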